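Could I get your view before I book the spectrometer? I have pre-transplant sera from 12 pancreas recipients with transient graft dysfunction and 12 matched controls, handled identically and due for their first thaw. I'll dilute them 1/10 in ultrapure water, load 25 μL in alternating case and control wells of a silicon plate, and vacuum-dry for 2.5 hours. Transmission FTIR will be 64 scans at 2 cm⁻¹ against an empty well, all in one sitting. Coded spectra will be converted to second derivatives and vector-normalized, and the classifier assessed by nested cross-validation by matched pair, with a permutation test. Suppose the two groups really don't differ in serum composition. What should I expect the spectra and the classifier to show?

If this experiment produced a convincing but false separation, the cause would have to be something tied to the labels, since coding, nested validation and permutation cannot distinguish serum chemistry from a consistent measurement difference.

Film quality is one candidate. Drying rings, cracks and occasional spikes can distort individual spectra, but identically handled sera of the same composition have no reason to dry differently by group. Alternation spreads plate gradients across both groups, while derivatives and normalization suppress broad baselines and overall thickness differences. What remains should be scatter.

The subtler candidate is order. Strict alternation may always put the case first, and second derivatives at 2 cm⁻¹ emphasize narrow water-vapour lines that drift after the background is taken. However, the group offset would be only one well's worth of drift, against a spread across 24 wells. A classifier scoring individual spectra would gain little from that. A large artefact repeating every second well would be needed, which is unlikely in one sitting. Randomizing order within pairs would remove even that possibility at no cost.

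The expected result is therefore overlapping serum spectra, dominated by amide I and II near 1650 and 1540 cm⁻¹, with scattered chance differences. Cross-validated accuracy should be near 50% and AUC near 0.5, although values from roughly 0.3 to 0.7 would be unsurprising with 12 pairs. The permutation test, swapping labels within pairs and repeating the whole pipeline, should be nonsignificant about 95% of the time at the 0.05 level. The booking can go ahead.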